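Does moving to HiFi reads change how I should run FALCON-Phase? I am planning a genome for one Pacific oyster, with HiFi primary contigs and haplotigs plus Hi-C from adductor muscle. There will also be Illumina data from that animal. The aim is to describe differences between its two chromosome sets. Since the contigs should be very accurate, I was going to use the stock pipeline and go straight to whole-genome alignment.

Put a before-and-after comparison ahead of that alignment. Accurate bases do not guarantee that a haplotig aligns along its entire length, and the stock placement script, coords2hp.py, throws away unaligned ends of haplotigs and primary contigs. The cost can reach tens of megabases, including heterozygous sequence. That figure is known for just one noisy-read cassava assembly. Whether it carries over to HiFi, oysters or your software version is unsettled, and you can find out as follows.

1. Count k-mers in the oyster's Illumina reads and run Merqury on the unphased primary contigs and haplotigs together. Note their summed length too.

2. Run the stock pipeline with unzip-style output. The pseudohaplotype format includes shared sequence twice, so its total cannot be compared fairly with your input.

3. Recalculate length and completeness, with unplaced haplotigs reported separately. Inspect the k-mers absent from the assembly. If their peak at heterozygous depth has grown, you have lost sequence that distinguishes the haplotypes.

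4. Should unique k-mers be disappearing with the trimmed ends, make coords2hp.py place the full length of every haplotig. Phase again and check that they reappear. This can leave completeness almost as it was in the input.

5. Align the unzip-style haplotigs to their primary contigs and make sure the pairings are as expected. This format avoids filling gaps with primary sequence, though it has not been shown to yield better variant calls.

6. Seek read support for differences. A heterozygous deletion should show about half the normal depth on the haplotype that still has the sequence. Use spanning HiFi reads to test rescued ends, whose position and phase cannot be assumed.

Stay with the stock script if step 3 shows negligible or purely redundant loss. Otherwise, use the edited version after confirming recovery, and report variants only for the haplotig-covered portion of the genome.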